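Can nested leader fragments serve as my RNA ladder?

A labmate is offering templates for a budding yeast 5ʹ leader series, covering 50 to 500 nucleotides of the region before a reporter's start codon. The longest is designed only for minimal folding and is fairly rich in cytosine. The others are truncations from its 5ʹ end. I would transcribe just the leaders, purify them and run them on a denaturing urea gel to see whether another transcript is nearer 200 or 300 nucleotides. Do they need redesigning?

Your RNAs go from purification straight into a gel, so no ribosome ever translates them. You can use the templates as they are.

A series built this way causes trouble when the readout is protein. In budding yeast reporters, going from 50 to 500 nucleotides of predicted unstructured leader reduces translation about eightfold with one kind of design. The loss is only about twofold when repressive cytosine-rich motifs are left out and the capped end is held constant. Someone measuring that loss needs both precautions, plus an independent leader of equal length for comparison.

Whether the extra loss comes from the motifs or from the sequence beside the cap, it requires translation. Your readout is migration through a denaturing gel, which depends mainly on chain length and easily distinguishes 200 nucleotides from 300.

Work out each marker's full length, including any nucleotides contributed by the template ends. Heat markers and sample in formamide loading buffer and run them in neighboring lanes. Then read your transcript's size from the bands that bracket it.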